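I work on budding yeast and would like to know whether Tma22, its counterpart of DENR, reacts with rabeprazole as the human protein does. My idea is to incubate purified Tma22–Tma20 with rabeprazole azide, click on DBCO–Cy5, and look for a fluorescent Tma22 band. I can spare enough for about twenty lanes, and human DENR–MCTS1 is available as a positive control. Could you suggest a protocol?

Cysteines bound to zinc are fairly resistant to the thiol blocker N-ethylmaleimide (NEM), yet in human DENR they still capture rabeprazole azide. You can therefore cap free thiols during labelling, which would normally invite competition. On gel images, without quantification, this turns a weak, hazy DENR band into a stronger, neater one and reduces MCTS1 signal. Most likely, capping stops thiols from carrying off the label. Your uncapped protocol would make even the positive control unconvincing.

1. Put both complexes into buffer free of reductants and chelators.
2. For each, prepare a reaction receiving 2 µM probe and 1 mM NEM simultaneously. Human DENR tolerates far more, but start low, as certain zinc sites fall apart within 15 minutes at 2.5–5 mM.
3. Prepare three companions: one given NEM 10 minutes beforehand, one given it as soon as labelling finishes, and one given none.
4. Duplicate all four without probe, to reveal dye reacting directly with thiols. That makes sixteen lanes in total.
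5. Label at room temperature for 10 minutes, then add DBCO–Cy5 to 1 µM for 2 hours.
6. Run everything on one non-reducing gel, scan, and stain for protein. Look for a clear, probe-dependent Tma22 band with little on Tma20.
7. Use the remaining material to repeat the best condition with and without the zinc chelator TPEN, which should weaken zinc-dependent labelling.

Can you count on this working in yeast protein? No. The benefit is known only for the purified DENR–MCTS1 pair, and even there, early NEM hasn't been shown to surpass a prompt quench. If the human control labels and Tma22 stays dark throughout, report no detectable labelling under these conditions. If Tma22 labels more strongly and cleanly with early NEM than with late, add it early from then on. In any other case where it labels, put the probe in first and quench straight away.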